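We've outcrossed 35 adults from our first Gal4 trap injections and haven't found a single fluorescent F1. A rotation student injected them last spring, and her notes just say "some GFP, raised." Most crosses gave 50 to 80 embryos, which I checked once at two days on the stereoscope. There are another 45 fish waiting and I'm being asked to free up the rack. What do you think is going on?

My first suspicion is detection: were the outcrosses to UAS reporter fish? Unless the vector or founders carry a reporter, Gal4 is invisible in a wild type cross. Check the plasmid map and the injected strain.

1. The reporter may be missing or silenced. Cross your UAS fish to a known Gal4 driver, and use only those giving bright offspring.
2. Integration may have been poor, usually from bad transposase mRNA. "Some GFP" can come from unintegrated plasmid, so it proves little.
3. You may be missing patterns. Founders often transmit to only a few percent of offspring, so screen at least 100 embryos at days 1, 3 and 5, anesthetized and at high magnification.
4. If the map shows Gal4-FF without its own start codon, a screen this size can yield nothing, probably because the fusions activate too weakly. Inject it alongside a Gal4-VP16 version and compare at three days. If it's clearly dimmer, restart with Gal4-VP16, as more founders may not help.

Zero could also be bad luck: if one founder in twenty gives a pattern, you'd find none in 35 about one time in six.

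Unless the activator is at fault, I'd ask for two weeks, cross the remaining 45 to a validated reporter, and run Gal4 PCR on pooled embryos from each clutch, with a positive control. Keep founders giving fluorescence, give PCR positives one closer look, and retire the rest. If almost all pools are negative, clear the rack and reinject with fresh mRNA, confirming activity by excision PCR before raising the brightest embryos. Hold on to the first 35 only if their crosses lacked a working reporter.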